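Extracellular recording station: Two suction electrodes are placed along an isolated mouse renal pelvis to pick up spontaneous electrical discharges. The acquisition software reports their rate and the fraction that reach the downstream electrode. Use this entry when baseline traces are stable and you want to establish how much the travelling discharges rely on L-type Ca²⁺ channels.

Most people first add one dihydropyridine at 1 µM, yet nicardipine can leave pelvic waves intact where isradipine apparently silences them.

1. Test both on different preparations, because persistence could mean incompletely blocked Cav1.3.
2. Span 1 nM to 10 µM in decades beside vehicle controls, because selectivity falls as concentration rises.
3. Run selective T-type blockade with TTA-A2 in parallel, because isradipine also inhibits those channels.
4. Treat shared submicromolar dihydropyridine suppression as L-type evidence. Label an isradipine-only effect "isradipine-sensitive", since its target remains uncertain without channel mutants.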